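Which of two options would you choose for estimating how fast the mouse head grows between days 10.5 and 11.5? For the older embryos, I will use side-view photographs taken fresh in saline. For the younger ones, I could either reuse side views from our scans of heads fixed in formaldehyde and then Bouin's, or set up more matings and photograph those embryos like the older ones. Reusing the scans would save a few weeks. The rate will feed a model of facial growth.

Set up the matings. Formaldehyde followed by Bouin's can make day 10.5 heads about a quarter smaller in linear size, and your model would count that loss as extra growth. Shape can change too, and no scale factor reverses that.

Shrinkage results differ across laboratories, so using the scans would first require checking size and shape in six to ten of your own embryos before and after the same processing. You would need fresh litters either way. Photograph both ages fresh, submerged beside a scale, and calculate the rate from those images.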